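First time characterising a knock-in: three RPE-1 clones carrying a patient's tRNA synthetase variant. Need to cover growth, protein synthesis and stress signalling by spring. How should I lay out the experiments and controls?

Compare all three clones with parental cells and two or three wild-type clones from the same editing run. Start making a rescue now, ideally by reverting the variant, since overexpression can mask dosage effects and may not rescue a dominant allele.

1. Spend the first month confirming genotype, excluding a deletion masquerading as homozygosity, and checking karyotype, mycoplasma and synthetase abundance. Bank early passages. Transduce a red ATF4 uORF reporter with a separate GFP control.
2. Measure growth by seeding about 20,000 cells per well in six-well plates and counting daily for five days.
3. Measure synthesis at 50 to 70% confluence with 20 µM OPP for 30 minutes, including cycloheximide and no-OPP controls. Puromycin blotting works without a cytometer but resolves small changes less well.
4. Blot for phospho-eIF2α, phospho-GCN2, phospho-S6, their totals and ATF4, and run qPCR for ASNS, TRIB3 and CHOP. Use 100 nM halofuginone for four hours as the positive control.
5. Measure red/GFP by flow, since those markers can miss a mild, chronic integrated stress response even when halofuginone works. Look for an increase reversed by both ISRIB (start at 500 nM, 24 hours) and rescue, checking it isn't just falling GFP.
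6. Repeat with the cognate amino acid titrated down, using dialysed serum, because rich medium can hide charging defects.

Run three independent experiments (four for the reporter) with all lines side by side, matching passage and time since feeding, and treat clones as your replicates for genotype. If the synthetase is mitochondrial, prioritise growth in galactose and mitochondrial translation.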